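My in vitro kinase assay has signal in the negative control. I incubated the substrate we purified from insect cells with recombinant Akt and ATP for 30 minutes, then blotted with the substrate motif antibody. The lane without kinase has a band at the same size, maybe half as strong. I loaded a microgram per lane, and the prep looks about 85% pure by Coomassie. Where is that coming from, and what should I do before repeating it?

Your substrate was probably phosphorylated in the insect cells, which have Akt and related kinases. A copurifying kinase is next likeliest, followed by the antibody binding unphosphorylated protein, since a microgram is a lot for a western.

Blot about 100 ng each of untreated prep, prep incubated with ATP alone, and lambda phosphatase-treated prep. Signal that phosphatase removes was there already, an increase with ATP means a contaminating kinase, and signal that survives phosphatase suggests nonspecific binding.

For existing phosphate, treat with lambda phosphatase and manganese for 30 to 60 minutes at 30°C, then repurify before adding Akt and include phosphatase inhibitors. For a contaminating kinase, add a high-salt wash and gel filtration. For nonspecific binding, load less and dilute the antibody. If background persists, try substrate made in E. coli.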